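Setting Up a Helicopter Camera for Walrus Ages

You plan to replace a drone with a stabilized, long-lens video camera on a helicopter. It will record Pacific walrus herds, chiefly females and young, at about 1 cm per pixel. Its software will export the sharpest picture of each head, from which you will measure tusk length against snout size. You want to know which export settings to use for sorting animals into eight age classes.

A sharp frame does not necessarily give a repeatable age. In aerial video of such herds at this resolution, about a third of eight-class assignments change on another frame of equal or better quality. Animals initially put at 4–15 years tend to read young. The leading suspect is tusk tilt, which a sharpness filter does not assess.

Export a clip of each animal, step through many frames, and measure where the tusks lie most squarely across the line of sight. If your question permits, combine ages into 0–2, 3–5 and 6+. Disagreement then falls to roughly one in twenty, although single pictures can still swell 3–5 a little.

To test the automatic export, take about 40 animals. Measure each exported picture twice and an independently chosen best frame once, blind and in random order. Accept usable exports if differences between frames are no greater than those between repeats. Larger, balanced differences call for averaging good frames or pooling. Consistently higher best-frame ratios call for searching every clip.

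Until that test supports single pictures, set the system to export clips.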